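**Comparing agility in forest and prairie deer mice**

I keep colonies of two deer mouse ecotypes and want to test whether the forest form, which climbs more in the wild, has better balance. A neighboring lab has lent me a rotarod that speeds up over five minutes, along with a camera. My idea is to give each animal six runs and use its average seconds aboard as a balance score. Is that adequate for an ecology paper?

**Best answer:** An animal can earn those seconds by stepping well or by wrapping itself around the drum and riding it. A good gripper could therefore win your balance contest with ordinary balance. Yet stopping the clock at the first ride would throw away a gripping difference that might matter for climbing.

I can't say how often your deer mice will ride, so film a pilot. If they hardly ever do, time aboard is enough.

Otherwise, let every run go until the animal drops or five minutes pass. Write down when it first gets carried through a whole circle, and tally all such circles. Split the run at that moment into walking time and the remainder. A run without circles is all walking. Flag those runs and any that time out.

Compare the total, both portions and the tally by ecotype and sex, treating runs as repeated measures. Bootstrap individuals if many remainders are zero.

If forest animals walk longer, that fits your balance hypothesis. If their advantage comes afterward, with more circles, look to grip, motivation or body mass, and follow up with weighing and a wire hang. Claim comparable walking only if the confidence interval rules out a gap you would care about.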